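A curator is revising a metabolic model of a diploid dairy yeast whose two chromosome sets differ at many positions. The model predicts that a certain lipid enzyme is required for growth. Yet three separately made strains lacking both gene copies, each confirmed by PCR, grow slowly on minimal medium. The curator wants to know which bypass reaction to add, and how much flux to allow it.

A bypass is warranted only if the parent can grow without the enzyme. To see what the strains establish, follow how they arose.

Each colony had to be edited and then survive. Suppose a fraction p of edited cells undergoes a particular loss of heterozygosity (LOH), becoming homozygous over a long region. Let nulls survive with probability a if they have it and b if they do not. Among recovered nulls, the share carrying it is

pa / [pa + (1 − p)b].

As b approaches zero, this approaches one, however rare the event. The share is also high if editing makes p large. Every transformation passes through the same filter, so repetition cannot remove it, and PCR reports a missing gene either way. These probabilities are generally unknown, which leads to the following procedure.

1. Low survival means few colonies, so review attempts and recoveries. A large p can make recovery easy, so continue regardless.
2. LOH is a change from the starting genome, so sequence the immediate parent and every null. To see what editing does without the full deletion, also sequence single-allele deletions and other edits made by that technique. Everything else depends on this comparison.
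3. A variant on one of two homologs supplies half the reads. After LOH it supplies none or all. Therefore plot alternate reads / total reads at parental heterozygous sites on all chromosomes, and find runs at 0 or 1, down to sub-kilobase stretches flanking the gene.
4. Reads scale with copies, so copy number is 2 × window depth / median nuclear depth, over about 500 bases. Within a run, two means copy-neutral LOH, one means loss, and three or more means gain.
5. Compare endpoints and haplotypes. Equal LOH frequency in controls points to p. A haplotype fixed only in nulls suggests that a exceeds b, although three clones can agree by luck.

Nulls with parental heterozygosity and no other suspicious changes justify seeking a bypass on this medium. If all have large LOH, b may be zero, and their growth rates cannot set a flux for the parent. Leave the model alone until a covering copy has been removed from verified heterozygous cells and any survivors sequenced. Matched add-backs can tie slow growth to the enzyme in the altered strains, but cannot show that b exceeds zero.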